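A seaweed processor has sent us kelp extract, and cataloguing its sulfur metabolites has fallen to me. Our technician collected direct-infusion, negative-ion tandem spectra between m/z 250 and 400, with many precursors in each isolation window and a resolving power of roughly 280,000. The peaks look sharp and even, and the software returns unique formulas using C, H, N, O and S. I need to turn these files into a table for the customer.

I should screen for phosphorus, chlorine and fluorine losses before letting the software filter by formula. Even a sharp CHOS peak can blend compositions about a millidalton apart, and filtering would remove their telltale fragments.

Using recalibrated, unfiltered masses, I will calculate each window's singly charged precursor-to-product gaps and match them to reference losses containing those elements too, allowing ±0.2 mDa. Any entry whose incompatible matches repeatedly outnumber decoy hits gets marked as possibly mixed and reassigned with more elements. Matches alone prove little in kelp, so I will also check isotopologues.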